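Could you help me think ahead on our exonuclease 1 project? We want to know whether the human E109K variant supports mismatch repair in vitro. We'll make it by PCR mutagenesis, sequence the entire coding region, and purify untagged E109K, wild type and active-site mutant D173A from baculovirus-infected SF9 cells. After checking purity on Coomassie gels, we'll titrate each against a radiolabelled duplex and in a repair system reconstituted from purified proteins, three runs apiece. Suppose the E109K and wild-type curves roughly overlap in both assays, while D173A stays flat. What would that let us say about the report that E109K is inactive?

An active E109K preparation raises the question of whether something else in the tube is doing the work. Insect or viral nucleases can copurify below Coomassie detection, a phosphatase could release an end label, and the other repair proteins could carry nuclease traces. However, D173A sees the same cells, columns, buffers, tubes and substrates. Its flat curves show that these contribute little, and a stray contaminant would be unlikely to reproduce the wild-type titration in two different assays.

Wild-type Exo1 could also enter through a virus stock or a shared column, which sequencing the construct wouldn't reveal. But if E109K were dead, 1% carryover would shift its curve about a hundredfold, and even 10% would shift it tenfold. Overlap would require the sample to be largely wild type, essentially an outright swap, and nothing here suggests one. Titration also guards against excess enzyme hiding a large defect, since you can compare the rising parts of the curves.

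You could say that purified, untagged human E109K is an active exonuclease that supports mismatch repair in vitro about as well as wild type, contradicting the report that the substitution inherently inactivates it. The result wouldn't explain why the earlier preparation was inactive, though construct or handling differences are candidates. It would also leave room for a modest kinetic difference, or for effects on stability and other functions in cells.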